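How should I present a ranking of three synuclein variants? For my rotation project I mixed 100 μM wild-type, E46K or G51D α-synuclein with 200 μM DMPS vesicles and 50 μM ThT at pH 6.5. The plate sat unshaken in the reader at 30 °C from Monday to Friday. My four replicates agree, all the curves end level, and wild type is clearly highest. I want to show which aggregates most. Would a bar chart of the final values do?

Rerun for at least 400 h first, because that order can reverse. G51D may sit at baseline for about 200 h, and E46K can climb in three stages, the last after 300 h. Both can finish 50 or more times brighter than wild type.

Program 600 h with readings every 20 minutes, using a foil-sealed nonbinding plate and 0.01% sodium azide. Fix the gain so wild type plateaus below 1% of full scale, since saturation imitates a plateau.

Take a starting circular dichroism spectrum, and reserve wells for spectra and electron microscopy at 200, 400 and 600 h. Fibrils can change while fluorescence holds steady.

After 400 h, consider stopping only if everything has risen and levelled. One unvalidated test requires each well's 12 h medians to span under 5% of its total rise over the last 100 h.

Then present logarithmic traces, each transition's midpoint and height, and rankings at several shared times. Confirm late rises with independent protein preparations. If "most" means yield, measure the remaining soluble protein, because brightness cannot tell you that.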